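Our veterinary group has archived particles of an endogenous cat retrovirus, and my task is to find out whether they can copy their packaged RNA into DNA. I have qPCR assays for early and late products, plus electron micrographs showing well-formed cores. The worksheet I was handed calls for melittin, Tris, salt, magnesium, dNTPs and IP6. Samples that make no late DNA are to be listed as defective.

Add 6.7 mM neutralized ATP or CTP to a parallel reaction before calling any sample defective. In permeabilized murine leukemia virus, IP6 and dNTPs yield little long DNA without millimolar ribonucleotides, so this worksheet could give me false negatives. GTP, UTP and extra IP6 make those cores stable without making them fully active, which means intact cores cannot vouch for my mix. The cat virus may differ, as the evidence is limited to one mouse virus buffer system. I'll decide by comparing late DNA with and without the supplement.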